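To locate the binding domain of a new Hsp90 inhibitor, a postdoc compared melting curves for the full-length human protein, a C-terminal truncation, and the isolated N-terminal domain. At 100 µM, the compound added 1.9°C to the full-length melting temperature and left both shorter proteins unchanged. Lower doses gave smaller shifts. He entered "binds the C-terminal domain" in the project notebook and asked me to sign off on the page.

I cannot sign yet. The data show that the shift needs the C-terminal domain, but a detergent with no specific site can produce that same result. Weak surface binding also increases with dose, so the dilution series does not resolve the question. I would ask for the following work.

1. Add a detergent control to all three constructs. Use about 7.5 µM protein with matched buffer and DMSO, and compare vehicle, compound, and CHAPS at 100 µM, well under its critical micelle concentration. Include radicicol as a known N-terminal ligand.

2. Combine the compound with saturating radicicol. Further stabilization would suggest an interaction beyond the nucleotide pocket, which could still be nonspecific.

3. Tabulate the change in melting temperature, ΔTm = Tm(with additive) − Tm(matched reference), with replicate errors. Read the compound and CHAPS values side by side for every construct. Agreement would mean that the scans cannot establish a site, though it would not prove a common mechanism. Support for this comparison is narrow and results elsewhere are mixed. CHAPS might raise or lower Tm here, so he must measure its sign and size himself.

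4. Look for a plateau by surface plasmon resonance, whatever CHAPS does. Use serial twofold dilutions from around 200 µM, staying within solubility, and run radicicol as the positive control. Fit response versus concentration to R = Rmax × C/(Kd + C). The one-site ceiling is the immobilized protein response multiplied by compound molecular weight over protein molecular weight. No plateau and an Rmax above that ceiling point to nonspecific or very weak association.

5. Measure stoichiometry by isothermal titration calorimetry, with dilution heats removed. Tiny, uniform heats cannot exclude weak binding, because the curve becomes sigmoidal only when protein greatly exceeds Kd.

6. Revise the entry to fit the outcome. Saturable binding, plausible stoichiometry, and consistent construct data would justify his wording. A CHAPS-like pattern without saturation supports only "domain-dependent interaction, with no evidence of a specific site over the tested range."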